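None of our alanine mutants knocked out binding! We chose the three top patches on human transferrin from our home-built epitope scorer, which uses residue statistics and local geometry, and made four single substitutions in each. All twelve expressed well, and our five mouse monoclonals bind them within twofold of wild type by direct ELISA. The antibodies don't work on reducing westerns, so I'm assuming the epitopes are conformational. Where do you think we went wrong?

Most likely the patches simply aren't where your antibodies bind. Scorers like this are only modestly accurate and know nothing about a particular monoclonal, and twelve substitutions sample very little of a 679-residue protein.

You could also have missed a real hit. Direct ELISA can hide large affinity losses because IgG binds bivalently to a dense coat, and many contact residues tolerate alanine anyway. Check the assay first by titrating soluble mutants against wild type in a competition ELISA, with antibody at about half-maximal signal. A reproducible IC50 shift above threefold is worth pursuing.

If that's flat, locate the epitopes experimentally. Bin the five antibodies by cross-competition, then test them against the separate N and C lobes and mouse transferrin. Mouse antibodies usually recognise places where human and mouse differ, so swap clusters of three to five divergent surface residues to the mouse sequence within the reactive lobe. Follow up with single arginine or glutamate substitutions, which disrupt binding more reliably than alanine.

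Your conformational assumption is reasonable, and a signal on a non-reducing western would support it. It also makes antibodies from different bins handy folding controls, since a true epitope mutant should lose one bin and keep the others. If the swaps remain ambiguous, go to HDX-MS or cryo-EM with Fabs.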